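A plant breeder would naturally assume that shoots with doubled chromosomes owe them to the division-blocking drug applied. But I read that stem pieces shaken in medium with solvent alone can yield such shoots too, possibly from stress. The drug has earned only the surplus over identically handled pieces.

My yeast reading runs similarly. When sphingolipid synthesis is disrupted, the membrane-binding protein α-synuclein collects in spots while soluble controls stay diffuse. That looks specific, yet ordinary fluorescent protein given a membrane anchor forms spots too. In both cases, a control spared the general burden makes the particular agent look special.

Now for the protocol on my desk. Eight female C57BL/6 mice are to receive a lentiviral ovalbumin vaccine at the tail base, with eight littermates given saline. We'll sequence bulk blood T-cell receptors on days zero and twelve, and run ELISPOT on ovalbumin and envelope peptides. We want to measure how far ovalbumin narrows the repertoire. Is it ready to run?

The saline mice escape the entire burden of the preparation, so anything it provokes will be counted as an ovalbumin effect. They cover handling, as the shaken stems do, but they share the weakness of the soluble yeast controls. Particles and residues from producer cells probably recruit their own T cells, inflating our estimate. The envelope wells could miss this, as they test just one protein and one cytokine.

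Neither plants nor yeast can tell me the size of the error. The sparse mouse evidence says that empty vector can shrink diversity around tenfold, rivalling vaccine, even with ELISPOT heavily on the antigen's side.

So I'll add eight empty-vector mice, matching production, dose, route and schedule, and sequence both bleeds. After downsampling to equal depth, I'll assign ovalbumin only the log diversity change beyond theirs. I'll also specify V/J usage and the total frequency of clones above 1%, as these may reveal a difference that diversity hides.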